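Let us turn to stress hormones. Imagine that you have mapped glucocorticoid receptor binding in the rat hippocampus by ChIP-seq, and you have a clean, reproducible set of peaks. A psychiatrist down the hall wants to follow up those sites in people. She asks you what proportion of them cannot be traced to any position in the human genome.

You could quote liftOver's failure rate, but that includes everything its chains happened to miss, however permissive your settings. An independent alignment misses different regions, even when it maps just as many. So match your assemblies, run liftOver at minMatch 0.1, and also query Ensembl's mammalian EPO alignment, accepting any peak with one base opposite a human base. Give her the proportion that fails both. It might be only half as large, but that figure rests on little evidence, so count your own double failures rather than dividing by two.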